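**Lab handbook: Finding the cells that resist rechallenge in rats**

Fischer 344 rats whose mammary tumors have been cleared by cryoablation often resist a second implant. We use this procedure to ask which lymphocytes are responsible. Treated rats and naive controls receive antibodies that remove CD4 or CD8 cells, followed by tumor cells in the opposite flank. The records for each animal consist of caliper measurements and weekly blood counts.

1. **Stain the implant stock with each depleting clone before booking rats.** This matters most, because lineage does not guarantee that a marker is absent. An antibody that attacks the implant can hide the immunity it removes, even with perfect blood depletion. Include Fc block, viability dye and an isotype to control false signals, and splenocytes to show that staining works.

2. **Repeat on tumor from untreated rats.** Expression can change in vivo. Exclude host lymphocytes, which carry these markers normally.

3. **Compare antibody with isotype in naive, implanted rats.** Slower growth reveals an effect unrelated to ablation, either direct action or possibly regulatory T cell removal.

4. **If the tumor stains, switch to cell transfer.** Give naive rats negatively selected T cells from resistant donors, with and without the subset, before implantation. This spares the tumor any antibody exposure. Earlier dosing is unreliable because antibody lingers.

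5. **If it does not stain, deplete as usual.** Give antibody or isotype to both ablated and naive rats, so that each protection estimate has a matching baseline.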